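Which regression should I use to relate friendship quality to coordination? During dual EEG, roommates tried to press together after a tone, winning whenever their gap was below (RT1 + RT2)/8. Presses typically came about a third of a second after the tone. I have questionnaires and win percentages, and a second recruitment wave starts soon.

A third of a second suggests simple reacting, which passes your rule without any coordination. Before regressing, check whether roommates outscore artificial pairings of strangers.

For the next wave, narrow the fast margins smoothly. With RT in seconds, use A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. Award wins when the raw gap is below (A1 + A2)/8. Tell players that responding quickly makes the task harder, withholding the formula and breakpoint. Findings vary between labs, so pilot racing against deliberate coordination first.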